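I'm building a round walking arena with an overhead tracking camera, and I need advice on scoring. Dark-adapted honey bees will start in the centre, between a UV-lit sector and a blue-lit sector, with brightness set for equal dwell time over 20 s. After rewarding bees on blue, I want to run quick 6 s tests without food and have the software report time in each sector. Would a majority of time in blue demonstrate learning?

The natural move is to reuse the 20 s settings and treat anything above half as learning. With walking honey bees, expect that to flatter your training. UV matched to blue on time attracts only about a third of first choices and draws ahead later, at around 10 s when both lights are unfamiliar. Your camera would stop while blue still had its head start.

Settle on the 6 s window now, and calibrate on it. Run naive bees at several brightness ratios, calculate blue time divided by time in both sectors for each, and choose the ratio whose mean is nearest 0.5. Verify it with a new batch. Have the tracker export the first sector entered and occupancy by second as well, and inspect each separately, since even a short total can conceal an imbalance.

Then prepare controls with the same schedule of blue light but no paired reward. They matter because brief exposures alone lower the time spent in a colour relative to an unfamiliar one. Conclude that the bees have learned if their 6 s blue share reliably exceeds that of these controls.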